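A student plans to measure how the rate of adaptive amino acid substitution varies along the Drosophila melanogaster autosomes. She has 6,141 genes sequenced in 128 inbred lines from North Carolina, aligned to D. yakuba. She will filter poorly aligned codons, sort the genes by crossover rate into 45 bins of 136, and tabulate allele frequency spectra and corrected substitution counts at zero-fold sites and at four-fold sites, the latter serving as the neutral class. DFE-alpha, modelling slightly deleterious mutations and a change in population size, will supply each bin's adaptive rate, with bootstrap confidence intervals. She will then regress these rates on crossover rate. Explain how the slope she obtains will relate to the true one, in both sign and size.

I start from what I expect the truth to be. Where crossing over is rare, beneficial mutations compete with each other and are lost on deleterious backgrounds, so adaptation should rise with recombination and level off once interference is relieved. Low-recombination genes also carry relatively more mildly deleterious variants, but fitting each bin separately largely allows for that.

My main worry is that four-fold sites aren't quite neutral. Selection on codon usage reduces divergence more than polymorphism, so the method would predict too few nonadaptive amino acid substitutions and call the remainder adaptive. If that selection strengthens with recombination, it adds a positive slope.

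How much could it add? With a scaled coefficient, 4Ns, of around one, which is generous for recent D. melanogaster, I get roughly a 15% fall in synonymous divergence and an 8% fall in diversity. Their ratio therefore shifts by about a tenth. If around half of amino acid substitutions are adaptive, the adaptive rate is also inflated by about a tenth, and only the part that differs among bins affects the slope. Interference, by comparison, can plausibly change adaptation twofold or more between nearly nonrecombining and freely recombining genes. Mimicking that would take a much steeper gradient in codon selection than is likely, since codon bias varies only modestly across most of the recombining autosomes.

I also wonder about the crossover map, which imperfectly represents rates over the time since the split from D. yakuba. Misplaced genes blur the bins and flatten the slope. Still, the broad contrast between centromere-proximal regions and chromosome arms is robust, so I expect mild attenuation.

I conclude that her slope will be positive, like the true one, and of about the right size. Codon selection may steepen it slightly and map error may flatten it somewhat, but neither should create or reverse the relationship. She should read it as the average of a curve that rises fastest at low crossover rates and then plateaus.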